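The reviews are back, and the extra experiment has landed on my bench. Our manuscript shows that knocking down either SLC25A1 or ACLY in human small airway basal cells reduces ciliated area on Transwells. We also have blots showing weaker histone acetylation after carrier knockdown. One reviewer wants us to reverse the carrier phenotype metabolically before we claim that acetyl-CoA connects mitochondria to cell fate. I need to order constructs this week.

I will order SLC13A5 and use it to deliver citrate to the SLC25A1 knockdown cells, which have almost none of this importer. The key comparison is importer with and without citrate, backed by an intracellular citrate measurement. Partial rescue is a realistic goal. I also want knockdown-resistant wild-type and R282H carriers, expressed equally, to establish that transport matters.

ACSS2 with acetate looks like a shorter path, but it will probably deepen the ciliation defect despite the enzyme boosting bulk acetyl-CoA. It belongs in a side experiment, with enzyme and acetate varied independently in control and knockdown cells. First I must check whether our medium already supplies saturating acetate.

On about day 2 after airlift, I will measure FOXJ1 promoter accessibility and H3K27 acetylation. Around day 21, I will score cilia, FOXJ1 transcript and goblet cells.

Given our ACLY phenotype, success with citrate and failure with acetate would argue that fate depends on the citrate route. I can offer distinct pools only as an interpretation, since ACSS2 overexpression might itself do damage.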